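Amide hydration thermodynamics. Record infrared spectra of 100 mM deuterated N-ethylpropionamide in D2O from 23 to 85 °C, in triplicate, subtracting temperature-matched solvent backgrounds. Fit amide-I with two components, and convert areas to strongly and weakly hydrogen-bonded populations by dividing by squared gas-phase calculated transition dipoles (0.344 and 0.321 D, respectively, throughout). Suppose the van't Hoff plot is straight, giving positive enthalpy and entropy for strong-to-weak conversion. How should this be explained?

Let's start with what we plot. Our equilibrium constant is the weak-to-strong area ratio multiplied by (0.344/0.321)², or about 1.15. The slope of ln K against 1/T gives the enthalpy, and the intercept gives the entropy.

We are calibrating a solution with gas-phase dipoles, and water may polarise the two states differently, so the error needn't cancel. But a constant wrong factor only slides the line vertically, leaving the enthalpy untouched. The whole correction contributes about 1.1 J/(mol K) to the entropy, and even a 20% error in the dipole ratio shifts it by only about 3 J/(mol K). If the populations are comparable and the enthalpy is roughly 5 to 10 kJ/mol, the entropy is roughly 15 to 35 J/(mol K), so its sign is safe.

Could the factor drift with temperature? Changes in density, path length and refractive index affect both components almost equally. A leftover 5% drift in their relative absorptivity over our range would contribute about 0.7 kJ/mol. We would need a drift of tens of percent to erase the enthalpy, which is unlikely for two states of the same carbonyl.

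We should also ask whether our two components summarise a continuous spread of hydration geometries, since that could give a straight line too. This would make the magnitudes depend on the fit, but movement to higher frequency would still mean weaker hydrogen bonding.

So we can explain the result as heat loosening the amide's hydration. Converting the strongly bonded, lower-frequency form to the weakly bonded form breaks or weakens a carbonyl–D2O hydrogen bond, which costs enthalpy, while the released water gains freedom, which raises entropy. Warming therefore favours the weak form. The straight line suggests a small heat capacity difference, and the values describe the net conversion, including water reorganisation, with the entropy more sensitive to calibration.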